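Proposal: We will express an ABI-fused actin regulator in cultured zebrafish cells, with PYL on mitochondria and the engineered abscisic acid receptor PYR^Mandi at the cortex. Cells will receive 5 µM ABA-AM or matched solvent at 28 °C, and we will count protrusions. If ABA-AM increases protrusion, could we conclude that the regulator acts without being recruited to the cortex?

Review: Solvent effects are the obvious concern, but the matched control covers them. My concern is that a claim of independence rests on a disabled route whose silence is unmeasured. Disabled routes often still carry something. Software set to erase variation from the vowels that speakers hear leaves a good deal, probably through processing errors, so their continuing corrections can falsely seem independent of hearing.

Here the supposedly closed route is PYR^Mandi. If it brings even a little regulator to the cortex, an ordinary local effect could pass for action at a distance.

In mammalian COS-7 cells, 5 µM ABA-AM weakly recruits ABI to PYR^Mandi despite PYL's presence, probably through residual affinity, while mandipropamid does not detectably engage PYL. I suspect the same in fish cells. Please test both ligands against both receptors, then titrate ABA-AM down towards 200 nM, where the COS-7 leak is under 10%. Measure cortical recruitment at your chosen dose, and confirm that the protrusions still appear when PYR^Mandi is omitted.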